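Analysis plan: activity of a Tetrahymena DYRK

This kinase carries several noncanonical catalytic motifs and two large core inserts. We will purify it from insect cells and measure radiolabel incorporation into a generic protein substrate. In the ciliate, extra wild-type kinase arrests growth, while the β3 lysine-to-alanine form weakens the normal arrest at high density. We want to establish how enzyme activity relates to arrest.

The inactive reference will be selected from a mutant panel by enzyme assay. We will allow for lysine-mutant activity anywhere from background to half of wild type or more. Such tolerance is possible in divergent DYRKs, though its frequency is unknown. Weakened arrest is no guide, because a partly active protein can be dominant negative when inactive ones are not.

1. We will compare lysine, catalytic-aspartate, activation-loop tyrosine-to-phenylalanine, atypical loop-residue and consensus-restoring mutants.
2. A wild-type substrate screen and time course will fix linear conditions.
3. Equal enzyme amounts and a mock preparation will share one unsaturated exposure and a linear plot, replicated to resolve twofold differences.
4. We will report 100 × (mutant − mock) / (wild type − mock), taking a well-behaved mutant near zero as the reference.
5. Activity will be displayed beside arrest, transgene RNA, total transcript and protein abundance. Viability testing will identify toxic mutants that merely imitate the active kinase.

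Conclusions about residual activity will remain provisional until a native substrate can be tested.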